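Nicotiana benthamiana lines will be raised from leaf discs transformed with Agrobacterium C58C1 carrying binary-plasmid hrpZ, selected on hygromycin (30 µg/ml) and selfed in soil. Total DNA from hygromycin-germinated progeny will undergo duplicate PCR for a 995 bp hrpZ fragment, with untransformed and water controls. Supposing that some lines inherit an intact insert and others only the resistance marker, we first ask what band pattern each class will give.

Let's imagine that we misclassified a line even though the water and untransformed lanes were clean, and work backwards. A false positive could come from surviving Agrobacterium, whose binary plasmid would give exactly the same 995 bp product. Neither control would reveal this, because neither has been exposed to the bacterium.

How likely is that here? Agrobacterium can certainly persist in plants regenerated from infected leaf discs, so we would take it seriously if we were testing those primary transformants. However, we are testing their progeny. The bacteria would have to persist through growth in soil, get into or onto the seed, survive drying and any surface sterilisation, and populate the seedlings enough to give a repeatable band. Seed transmission is possible but uncommon, whereas an inherited insert is present in essentially every cell. Carry-over is therefore an unlikely explanation for a clear band, and a chromosomal Agrobacterium PCR could settle any odd case.

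We could also get a false negative from an inhibitory DNA extract, and duplicates of that extract would fail together. But 100 ng of N. benthamiana DNA holds roughly 15,000 to 30,000 copies of a single-locus insert, making a 1 kb fragment an easy target. Such failures should be sporadic, and amplifying a plant gene would check any doubtful negative. Segregation shouldn't confuse us either, because hygromycin removes seedlings that inherit no T-DNA, and an intact insert carries both genes together.

So we expect lines inheriting the intact insert to give a single 995 bp band in both duplicates, whether the seedlings are hemizygous or homozygous. Lines inheriting only the marker will grow on hygromycin but give no hrpZ band, just like the untransformed and water controls. The band shows inheritance of the amplified region, while expression of HrpZ remains a separate question.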